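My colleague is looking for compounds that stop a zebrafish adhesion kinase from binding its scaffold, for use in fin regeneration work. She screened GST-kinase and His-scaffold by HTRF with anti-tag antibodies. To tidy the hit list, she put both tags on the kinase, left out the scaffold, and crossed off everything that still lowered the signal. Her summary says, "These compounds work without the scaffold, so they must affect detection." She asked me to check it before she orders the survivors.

Restore the crossed-off compounds for now. The control still contains the kinase, so it may respond to the very ligands she wants. GST dimerises, and some signal may pass between fusion molecules whose association a ligand could change. That explanation is unproven, but arguments about tag spacing within one molecule cannot exclude it. She needs a control without the kinase before discarding anything.

She should prepare His-tagged GST, titrate the dual-tagged kinase to match the primary signal, and use both controls at that concentration with identical antibodies and buffer. This keeps GST dimerisation comparable.

Next she should run dose responses in all three assays. For each well, R = 10,000 × emission at 665 nm / emission at 620 nm, and percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). She should also inspect the donor channel for optical interference.

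The decision rests on reading the controls together. Compounds that inhibit His-tagged GST at concentrations comparable to the primary assay can go. Those flat in both controls stay, with their binding site unknown. Those that inhibit the dual-tagged kinase but spare His-tagged GST stay as candidate kinase binders. This holds even if their primary and dual-tagged potencies match, because one binding event could drive both.

She should then measure binding to GST-free kinase by thermophoresis or SPR, including the hits that were flat in both controls for comparison. Finally, she should confirm disruption of the native complex by co-immunoprecipitation, normalised to recovered bait, and test kinase activity in cells.

Her revised summary should promise only candidates. Little evidence exists on how often this pattern identifies a useful inhibitor, and aggregation or denaturation of the kinase could also cause it. Binding may be considerably weaker than the counter-screen suggests, and a binder may do nothing in cells. The follow-up experiments will settle those questions for her compounds.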